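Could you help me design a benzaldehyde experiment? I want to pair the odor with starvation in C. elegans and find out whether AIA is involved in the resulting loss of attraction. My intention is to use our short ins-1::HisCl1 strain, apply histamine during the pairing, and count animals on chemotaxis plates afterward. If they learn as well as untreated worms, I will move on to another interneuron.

Add a broader driver before you let a negative result send you elsewhere. In aversive butanone learning, your type of strain learns normally on histamine, yet a wider gcy-28d line scarcely learns, and knocking down its channel in AIA restores learning. That advantage has not been established for benzaldehyde, so compare the drivers directly.

1. Measure reversals in your strain on and off histamine. Inactivating AIA makes them more frequent. A rise suggests a working channel, although silencing could still be partial. If there is hardly any change, try raising expression first.
2. Obtain or make gcy-28d::HisCl1 with coexpressed GFP. Injection at 5 ng/µL followed by integration is a working recipe. Write down which cells are labeled.
3. Put both strains and wild type through your usual benzaldehyde protocol in four food-free groups: odor, odor plus 10 mM histamine, histamine only, and neither.
4. Wash the worms and assay them on plates lacking histamine. Calculate learning as the no-odor chemotaxis index minus the odor-trained index, separately for each drug condition.
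5. Accept a strain only if it learns normally without histamine and is normally attracted after histamine alone.
6. If only the broad strain loses learning, subtract AIA from it. Inject equal concentrations of sense and antisense HisCl1 plasmids driven by the long ins-1 promoter, then repeat the four groups.
7. Knock down GFP in the same manner and note where fluorescence disappears, because double-stranded RNA can reach other cells. Dim neurons such as ASI may escape this check.

If your original strain shows a controlled defect on histamine, continue with it. If the broad strain alone fails and knockdown restores learning, pursue AIA. If effective knockdown leaves the defect, investigate the other labeled cells. If both strains learn despite evidence of silencing, move the next interneuron to the front of your queue.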